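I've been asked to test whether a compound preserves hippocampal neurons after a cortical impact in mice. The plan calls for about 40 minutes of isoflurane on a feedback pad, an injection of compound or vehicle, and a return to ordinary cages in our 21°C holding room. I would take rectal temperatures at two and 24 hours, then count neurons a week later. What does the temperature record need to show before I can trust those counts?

It has to cover the time just after waking. Rats kept warm during isoflurane surgery can still lose 2–3°C within about an hour in unwarmed cages, even on vehicle. In my mice that is a risk to check, and it matters because cooling protects the brain. A first reading at two hours could miss the lowest point. I'll house each mouse alone, with half its cage over a 37°C mat for six hours, and measure core temperature from waking. I'll pilot this in a few mice and adjust the heat if they run cold or hot.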